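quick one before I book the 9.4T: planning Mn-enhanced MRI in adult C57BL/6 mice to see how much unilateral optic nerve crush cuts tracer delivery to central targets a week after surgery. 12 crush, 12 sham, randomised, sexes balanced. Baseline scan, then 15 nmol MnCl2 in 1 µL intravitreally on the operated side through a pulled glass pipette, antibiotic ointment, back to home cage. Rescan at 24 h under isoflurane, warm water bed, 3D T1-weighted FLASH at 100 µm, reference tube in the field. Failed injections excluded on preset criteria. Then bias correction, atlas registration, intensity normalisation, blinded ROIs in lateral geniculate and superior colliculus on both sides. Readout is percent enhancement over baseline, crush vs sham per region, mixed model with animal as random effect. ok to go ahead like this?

Manganese placed in the vitreous has to enter retinal ganglion cells, travel along their axons and accumulate centrally before it brightens an image. The first possible loss is reflux, since 1 µL is substantial for a mouse eye. A fine glass pipette limits leakage, both groups face the same procedure, and failed injections have preset exclusions. Retinal toxicity could also reduce uptake, but 15 nmol is a modest dose, given once and matched in the shams.

A week after crush, some ganglion cells will have died, so reduced enhancement will combine lost uptake with interrupted transport. That would complicate a claim about transport speed in surviving axons. The stated question concerns total delivery, however, and both losses legitimately contribute to it. Twenty-four hours is a suitable interval for labelling the geniculate and colliculus.

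Some manganese will escape into blood and could reach the brain independently of the nerve. Even the entire dose amounts to only roughly 0.1 mg/kg of manganese chloride, far below the amounts used for systemic enhancement, so this background should be negligible. Most mouse retinal axons cross, placing the main signal opposite the injected eye. Measuring both sides captures that projection and the smaller uncrossed one.

At the scanner, receiver gain and coil position could masquerade as enhancement between sessions. The reference tube, bias correction and normalisation address this, and a smooth bias field is unlikely to erase such focal signal. The 100 µm resolution is adequate for both targets, while atlas registration helps locate them even when crush leaves them dark. Each baseline accounts for the animal's starting tissue signal. Percent enhancement is not strictly proportional to concentration, but it remains a reasonable index of delivery.

None of these risks looks large enough to distort the comparison, and I am fairly confident the design answers the question asked. Go ahead and book the scanner as planned.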